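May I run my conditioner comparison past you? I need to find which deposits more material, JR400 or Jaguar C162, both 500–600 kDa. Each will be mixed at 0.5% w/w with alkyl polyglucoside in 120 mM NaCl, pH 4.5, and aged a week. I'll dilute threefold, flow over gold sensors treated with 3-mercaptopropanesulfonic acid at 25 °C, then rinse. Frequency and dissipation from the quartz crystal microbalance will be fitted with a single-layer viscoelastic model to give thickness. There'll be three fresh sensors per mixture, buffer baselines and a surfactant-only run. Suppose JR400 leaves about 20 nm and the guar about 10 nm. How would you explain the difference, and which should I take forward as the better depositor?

At first sight JR400 wins: twice the thickness, at similar molecular weight and under identical conditions. Both cationic polymers should bind to the negative sulfonate surface, and the cellulose derivative might simply accumulate more.

But what is in those 20 nm? The microbalance senses everything moving with the sensor, including trapped water, and the viscoelastic fit does not separate that water from polymer. Could hydration account for a factor of two? Easily, because adsorbed polysaccharide layers are often mostly water. As a rough illustration, 20 nm at 10% solids holds about 2 mg/m², while 10 nm at 30% solids holds about 3 mg/m². The ranking would reverse.

Nor can I assume the water contents cancel. These polymers differ in backbone, side groups and charge distribution, so one could form swollen loops while the other lies flatter. Higher dissipation relative to frequency shift would hint at a softer, wetter JR400 film, but wouldn't give its solids content. Your replicates, baselines and surfactant-only run won't supply that either.

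So JR400 leaves the thicker hydrated layer, through more material, more swelling or both, and I wouldn't yet call it the better depositor. Repeat the deposition and rinse on the same surface chemistry using surface plasmon resonance or ellipsometry, which can give adsorbed mass excluding water. Keep both candidates until then, and take forward the one with more dry mass remaining after rinsing.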